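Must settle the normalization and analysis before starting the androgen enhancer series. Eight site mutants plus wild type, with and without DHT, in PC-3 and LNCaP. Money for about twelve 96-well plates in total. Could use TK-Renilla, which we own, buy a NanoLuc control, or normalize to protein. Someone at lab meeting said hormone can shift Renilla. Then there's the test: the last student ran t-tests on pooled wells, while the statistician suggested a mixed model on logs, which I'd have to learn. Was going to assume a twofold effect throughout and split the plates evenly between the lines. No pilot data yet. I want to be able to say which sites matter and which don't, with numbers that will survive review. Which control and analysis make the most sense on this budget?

Use your TK-Renilla, provided it passes a pilot, and analyze logs with each independent transfection as one replicate. Don't split the plates evenly: PC-3 has essentially no androgen receptor, so make LNCaP your main line.

Spend two plates testing wild type and empty vector, with vehicle or 10 nM DHT for 24 hours, after 48 hours in charcoal-stripped serum. This gives you a real effect size and shows whether DHT shifts raw Renilla. If it consistently moves more than about 20%, try a NanoLuc control, validated the same way. Protein cannot correct for transfection efficiency.

Then run six LNCaP plates on separate days, using at least two DNA preps. Nine constructs, two treatments and triplicates take 54 wells, so each plate is a complete experiment. Keep four plates for repeats or PC-3 with cotransfected receptor.

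Average the log ratios within triplicates and subtract vehicle from DHT to get log induction. Fit an ANOVA with construct and experiment as factors, then use Dunnett's comparisons against wild type. For balanced data this is essentially the statistician's mixed model, whereas pooling wells exaggerates significance.

Report each mutant's induction relative to wild type with a 95% confidence interval, alongside basal activity. To call a site dispensable, its interval must exclude a loss you define beforehand as meaningful, say 30%. If wild type induces only twofold, improve that first, or partial effects will be hard to resolve.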